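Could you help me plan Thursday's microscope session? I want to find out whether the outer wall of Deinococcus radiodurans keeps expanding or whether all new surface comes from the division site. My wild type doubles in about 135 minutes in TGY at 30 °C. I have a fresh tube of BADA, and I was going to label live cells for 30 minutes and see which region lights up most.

Expect the outside to light up and the septum to stay almost black, although it is growing too. Ranking brightness cannot answer your question, but that contrast lets you track both regions.

Give the cells 30 µM BADA for 15 minutes, add 15 µM Nile Red for 15 more, and wash. Look at each channel right away. You need green rims with septa visible only in red, and this deserves checking because the supporting evidence is slim. Put the flask back for 135 minutes, confirm that it doubles, and prepare a fresh slide. Avoid a two-laser movie, which can stop growth.

At both times, choose symmetric pairs that have just separated and show no new ingrowth, collecting 40–50 across independent cultures. Using ellipses fitted to the membranes, first measure a single cell's green rim and red-only septum. In the later sample, that septum has become exterior wall, so measure both kinds of stretch around the whole daughter pair, skipping its internal partition.

Run a Mann–Whitney test for each length. Assuming BADA remains where it was incorporated, whichever region lengthens has grown. In this species, both should.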